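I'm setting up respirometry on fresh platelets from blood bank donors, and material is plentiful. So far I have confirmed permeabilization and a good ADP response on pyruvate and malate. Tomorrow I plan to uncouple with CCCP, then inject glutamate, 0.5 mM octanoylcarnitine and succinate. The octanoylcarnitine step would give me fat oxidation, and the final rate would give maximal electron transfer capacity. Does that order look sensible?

Move octanoylcarnitine to a second chamber. In uncoupled platelets it can slow respiration, making your final rate too low, and such a late step cannot measure fat oxidation capacity.

Otherwise keep your sequence, retitrate CCCP after succinate, and subtract the rate remaining after antimycin A. That gives electron transfer capacity.

In the second chamber, without CCCP, record flux with ADP and 0.1 mM malate. Add octanoylcarnitine followed by cytochrome c, and report the increase as fat oxidation.

The inhibition is thinly documented, so compare octanoylcarnitine with vehicle on spare uncoupled platelets.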